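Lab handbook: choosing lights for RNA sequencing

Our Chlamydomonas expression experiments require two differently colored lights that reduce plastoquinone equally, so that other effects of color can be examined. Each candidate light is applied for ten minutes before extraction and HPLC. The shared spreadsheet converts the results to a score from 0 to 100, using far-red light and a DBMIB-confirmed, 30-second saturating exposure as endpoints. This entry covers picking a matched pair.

Ten-minute exposures can exceed a 30-second endpoint, probably by recruiting stored plastoquinone, so two lights scoring 100 may be poorly matched.

1. Match and report lights by F, plastoquinol divided by total plastoquinone, because moderate light can reduce about two-thirds while the reference reduces about half.
2. Calculate 100 × (F − F_ox)/(F_red − F_ox) from the far-red and saturating endpoints as an uncapped, secondary index. Capping could disguise redox-driven expression as a color effect.
3. Keep values above 100 despite DBMIB agreement, which supports saturation of only the rapidly accessible pool.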